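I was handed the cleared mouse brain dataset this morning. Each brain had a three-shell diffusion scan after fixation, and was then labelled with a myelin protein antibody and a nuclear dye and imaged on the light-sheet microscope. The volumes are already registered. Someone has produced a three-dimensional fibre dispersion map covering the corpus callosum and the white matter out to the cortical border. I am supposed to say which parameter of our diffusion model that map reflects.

My first impulse is to regress the signal on the map. But the mask runs from compact, heavily labelled bundles to sparse, splayed fibres, so dispersion probably rises as myelin falls. Imaging in three dimensions does not remove that, because it belongs to the tissue. Splaying leaves the spherical mean alone, whereas losing axonal fraction lowers it slightly, and otherwise they look much alike. I should expect a lone slope to point firmly at extra-axonal space for the wrong reason.

So I need more maps: labelled volume fraction and structure tensor dispersion for both channels. I will look at their correlations, and I will not let nuclear dispersion stand in for the myelin version.

For the MRI, I need the l=0 and l=2 invariants of each shell. Then comes the part that matters most, which is fitting Y = Xβ with all four centred maps at once. The intercept is my baseline. Each effect becomes Δy = βδ, taking δ from the 0.1th to the 99.9th percentile, and a voxel bootstrap supplies its covariance C.

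For candidates, about 20,000 draws from fixed mouse priors should do. I will perturb one parameter at a time, balancing any fraction against another, and learn the derivative's mean μ and covariance Σ given baseline. I can then score Δy ~ N(aμ, a²Σ + C), integrate over a of either sign, and normalise.

What would convince me? The supporting evidence is slim and does not come from cleared tissue, so I want measured and predicted patterns plotted together, a small chi-squared distance, and three flat means if dispersion wins. A high probability with a bad fit goes down as unexplained. I will also rerun each map singly to see whether shared variance changes the winner. Unmyelinated axons and simultaneous parameter changes stay on my list of caveats.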